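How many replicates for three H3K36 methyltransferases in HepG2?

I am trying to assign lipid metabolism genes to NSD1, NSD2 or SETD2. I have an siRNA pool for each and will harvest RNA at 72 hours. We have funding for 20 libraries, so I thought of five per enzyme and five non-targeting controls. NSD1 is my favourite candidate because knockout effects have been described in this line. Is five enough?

Best answer: Five is reasonable, but the NSD1 arm will probably give you only off-target hits and noise. HepG2 has almost no NSD1 mRNA, about 1% of TBP at most. Whether the knockout reports reflect different stocks, residual protein or artefact is unknown, so test your cells first.

Look up all three genes in two control HepG2 datasets. Compute 1,000,000 × gene value / protein-coding total, compare with TBP, and flag anything below about 1 part per million. Then do RT-qPCR and westerns on your stock next to an expressing line, checking raw Cts against a control lacking reverse transcriptase. Keep NSD1 if you see a correctly sized band that its siRNA removes.

If it is undetectable and the others pass, run five each of control, NSD2, SETD2 and NSD2 plus SETD2, matching total siRNA. Confirm depletion and blot H3K36me2 and H3K36me3 against total H3 before submitting. NSD2 loss may hit harder without NSD1, though that needs testing, and its targets may not carry over to cells with both. Take your NSD1 question to a line that expresses it.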